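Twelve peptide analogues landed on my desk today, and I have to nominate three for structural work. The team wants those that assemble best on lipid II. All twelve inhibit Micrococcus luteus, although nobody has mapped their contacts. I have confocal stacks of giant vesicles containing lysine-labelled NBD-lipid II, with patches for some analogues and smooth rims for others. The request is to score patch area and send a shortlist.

My shortlist will only be useful if a smooth rim means poor assembly. Here it could also mean that an analogue needs the pentapeptide and the dye gets in its way. I could end up ranking tolerance of NBD and discarding the best assemblers. With no membrane data clearing the stem, I must mark those analogues as unresolved.

I will request omega-azido lipid II coupled to NBD-alkyne by copper-catalysed click chemistry, which puts the fluorophore at the tail tip and keeps the headgroup native. Then I will reimage all twelve at about 0.4 mol% probe in DOPC, alongside untreated vesicles. For any that remain negative, I will compare binding to labelled and native lipid II, remembering that intact binding does not prove intact assembly.

This artefact is sparsely documented, and an analogue that grips the tail might dislike the new probe. Atomic force microscopy will therefore decide the leading and doubtful cases, using supported bilayers with 1 mol% native lipid II and controls with none. I will choose the three after that.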